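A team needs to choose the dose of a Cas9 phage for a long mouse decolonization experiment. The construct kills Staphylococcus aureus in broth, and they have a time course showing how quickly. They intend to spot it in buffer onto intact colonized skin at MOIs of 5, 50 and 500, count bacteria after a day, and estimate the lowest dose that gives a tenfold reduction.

The natural first move is to fit killing against MOI. However, the fraction killed is roughly f × p, where f is the fraction injected and p is the chance that an injected cell expresses Cas9 and dies. Dose mainly raises f, which cannot exceed one. Killing probably requires hours of hydration, and buffer lasts about 15 minutes, so p may approach zero at every dose.

Therefore, apply every dose in hydrogel, keep sites moist throughout the broth killing time, and fit log reductions against matched non-targeting gels. This mechanism is inferred, so check the top dose in both vehicles.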